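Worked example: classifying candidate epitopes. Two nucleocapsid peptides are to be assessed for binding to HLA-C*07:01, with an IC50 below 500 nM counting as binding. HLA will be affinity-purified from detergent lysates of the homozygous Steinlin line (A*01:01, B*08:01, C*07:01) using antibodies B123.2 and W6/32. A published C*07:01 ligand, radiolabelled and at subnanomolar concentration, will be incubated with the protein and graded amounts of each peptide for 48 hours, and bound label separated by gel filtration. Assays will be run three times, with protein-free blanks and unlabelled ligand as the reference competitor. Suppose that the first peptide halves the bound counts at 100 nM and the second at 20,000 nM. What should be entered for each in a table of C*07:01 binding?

Let's trace the protein first. W6/32 captures class I generally and B123.2 recognises HLA-B as well as HLA-C, so we should expect B*08:01 in the preparation, possibly in excess. Gel filtration cannot separate these proteins, but we count only those holding label.

Could the probe sit on B*08:01? With a roughly tenfold excess, that protein would need about a tenth of C*07:01's affinity to carry half the signal. But we are using a known C*07:01 ligand at trace concentration, and the grooves prefer different anchors: C*07:01 favours arginine at position 2, while B*08:01 favours basic residues at positions 3 and 5. Such cross-binding is possible but unlikely, and unlabelled HLA contributes no counts.

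Could the other HLA soak up our test peptides? That would raise their apparent IC50s, so it cannot create the first result. To overturn the second, it would have to remove over 97% of a 20 µM peptide, far beyond the capacity of the nanomolar protein normally used.

We enter the first peptide as a C*07:01 binder, with an IC50 of 100 nM, and the second as a non-binder, at 20,000 nM. They lie fivefold below and fortyfold above the cutoff, respectively.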